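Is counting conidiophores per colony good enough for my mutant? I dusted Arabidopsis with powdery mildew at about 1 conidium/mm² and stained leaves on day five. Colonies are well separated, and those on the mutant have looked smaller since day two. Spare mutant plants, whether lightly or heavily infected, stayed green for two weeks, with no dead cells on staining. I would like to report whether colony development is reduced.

Yes, it is. Sparse, early scoring can miss resistance when a mutant develops necrosis days after infection, because a low dose can postpone the lesions until after harvest. That situation calls for about 100 conidia/mm² and counts per leaf area on day seven. Your mutant's tissue stays alive even under heavy infection, and its colonies lag from the start, so your assay fits. Count mature conidiophores per isolated colony, average within each plant, and compare genotypes with plants as replicates. Then confirm the result with an independent inoculation.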